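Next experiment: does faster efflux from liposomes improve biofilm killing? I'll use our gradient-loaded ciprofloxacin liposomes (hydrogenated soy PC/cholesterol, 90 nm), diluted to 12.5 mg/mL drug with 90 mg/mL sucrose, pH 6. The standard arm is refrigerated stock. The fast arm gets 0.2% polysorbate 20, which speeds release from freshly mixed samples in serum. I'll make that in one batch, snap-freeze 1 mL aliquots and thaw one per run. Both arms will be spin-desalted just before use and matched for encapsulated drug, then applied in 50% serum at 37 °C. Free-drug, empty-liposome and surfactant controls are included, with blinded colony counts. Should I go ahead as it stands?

My comparison only works if the fast arm still releases faster when it reaches the biofilm. Direct effects of polysorbate on the bacteria are covered by the surfactant control, and the empty liposomes cover the lipid. Drug that escapes during storage should come out on the spin column, with matching then restoring equal encapsulated doses. Neither troubles me much. Desalting might also remove some surfactant, although the fraction lodged in the bilayer should largely travel with the vesicles.

But my evidence for faster release comes from freshly mixed samples, and I'm proposing to use frozen ones. Aliquoting and freezing is fine for an ordinary solution. Here, gradient loading has packed ciprofloxacin into tiny compartments at a concentration far above the bulk 12.5 mg/mL, where it can remain supersaturated. Ice formation and the accompanying dehydration could nucleate drug crystals inside the vesicles. The sucrose should help the membranes survive, but that won't necessarily keep their contents dissolved. I could thaw intact, well-loaded liposomes containing nanocrystals that persist after warming.

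That would matter because crystalline drug has to dissolve before crossing the membrane. Polysorbate could still make the bilayer leakier while dissolution becomes the slow step, leaving my fast arm no faster than the refrigerated stock, or even slower. Matching encapsulated drug wouldn't reveal this, since the assay counts dissolved and crystalline drug alike. Equal killing might then persuade me that efflux doesn't matter when I had never increased it. Freezing both arms would just put the reference in doubt too.

I can't be certain crystals would form, but this composition makes it a substantial risk, and freezing buys me only convenience. I'll drop the frozen batch and add polysorbate to the same refrigerated stock before each run, using a fixed mixing time. Before the first biofilm experiment, I'll measure release from both desalted preparations in 50% serum at 37 °C. Once those curves separate in the intended direction, I'll go ahead.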